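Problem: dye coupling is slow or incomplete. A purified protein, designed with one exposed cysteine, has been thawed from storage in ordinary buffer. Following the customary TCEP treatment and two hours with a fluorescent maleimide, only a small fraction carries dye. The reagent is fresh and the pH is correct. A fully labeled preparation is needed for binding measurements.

The usual remedy is more dye for longer, but this encourages lysine labeling, and the resulting probe may still respond in binding assays. The real obstacle may be a disulfide dimer that withstands TCEP.

Look for a species of twice the expected mass by nonreducing SDS-PAGE. Try 10 mM DTT for 30 minutes, adjusting until the gel shows essentially pure monomer. Remove the DTT completely, then promptly repeat the two-hour reaction with fivefold dye. Establish the attachment site by trypsin digestion and tandem mass spectrometry, searching amines as well as cysteine.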